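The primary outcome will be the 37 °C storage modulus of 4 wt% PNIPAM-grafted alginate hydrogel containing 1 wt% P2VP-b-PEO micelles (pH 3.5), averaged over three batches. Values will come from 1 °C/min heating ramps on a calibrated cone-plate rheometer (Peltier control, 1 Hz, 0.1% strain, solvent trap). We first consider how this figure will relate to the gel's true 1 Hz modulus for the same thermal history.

The measured value will be read as the gel's true 1 Hz storage modulus at 37 °C for this heating history, within instrument error and batch variation. The oscillation could lower the modulus by breaking weak crosslinks only if it exceeded the linear viscoelastic range. For associative polymer gels, that range typically extends to strains of roughly a few percent or more, well above our 0.1%. The PNIPAM associations and the electrostatic links between alginate and micelles will therefore form and exchange essentially as they do at rest. Peltier control keeps the thin sample near the set temperature, and the solvent trap limits drying. We will report the three-batch mean and standard deviation without correction.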